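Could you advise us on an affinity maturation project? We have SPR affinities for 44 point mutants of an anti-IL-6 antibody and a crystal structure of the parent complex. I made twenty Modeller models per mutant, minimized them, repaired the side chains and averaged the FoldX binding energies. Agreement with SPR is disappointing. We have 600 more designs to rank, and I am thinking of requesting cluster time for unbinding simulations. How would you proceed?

Rebuild those mutants in Rosetta before requesting the time. So far you have tested FoldX only in combination with Modeller. Averaging leaves any error common to all twenty models, and side-chain repair never moves the backbone, so your precautions do not isolate the score.

1. Make twenty Rosetta models of each mutant and the parent, with the same template and subsequent minimization.
2. Run FoldX, a statistical potential and MM-GBSA on both collections, each with its usual preparation.
3. Correlate each mutant's mean score with ΔG = RT ln Kd. Add models if the correlation is still climbing at twenty.
4. Compare the builder and score combinations by bootstrapping over mutants, then check the leader on mutants you kept out of the selection.

A change of builder can as much as double a correlation. The evidence for that is narrow, and this comparison will tell you cheaply whether it holds for your antibody. Unbinding simulations cost far more and may rank no better. Whichever combination wins, expect many individual misses and express a large, varied selection of designs.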